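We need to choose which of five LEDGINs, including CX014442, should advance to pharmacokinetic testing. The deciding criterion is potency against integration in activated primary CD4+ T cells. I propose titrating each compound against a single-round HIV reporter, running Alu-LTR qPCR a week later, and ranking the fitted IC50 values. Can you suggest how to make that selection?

Most people would rank the day 7 fits directly, but those mix integration with later retention. Vehicle copies drop sharply after day 3, while CX014442 above its IC50 keeps copies stable and so looks weaker. Your other compounds may differ in this respect, which could reorder the list.

Measure background-corrected copies per cell on days 3 and 7, and check the day 7/day 3 ratio for vehicle and every dose. Day 3 is a working estimate whose greater accuracy is unproven. Report both curves, and choose your lead from the day 3 fits.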